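Four days into inflammation, a mouse with poorly migrating macrophages can have a normal number in its abdominal cavity. Possibly the cells both arrive and leave slowly. Provoking their exit over a few hours can expose what the count misses.

Likewise, blocking a cell's background nucleoside transporters more completely can raise its apparent uridine uptake. Mass spectrometry counts the cell's own uridine too, and the blocker may trap it inside. In both assays, what is present is a poor guide to what is moving.

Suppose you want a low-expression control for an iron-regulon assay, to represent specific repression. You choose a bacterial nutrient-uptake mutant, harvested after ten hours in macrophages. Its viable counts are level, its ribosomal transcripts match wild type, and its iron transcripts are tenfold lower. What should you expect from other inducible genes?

Your evidence that these bacteria are active is also an inventory, and inventories can outlast production. Like the macrophage count, ribosomal RNA-seq values can look normal in a stalled system, and like the uridine reading they include older material. Such a mutant can become quiescent, although the evidence comes from one species. Other genes may therefore fail to switch on too, and your control would misrepresent specific repression.

Normal ribosomal transcripts cannot exclude this. Before submitting samples, give both strains an anhydrotetracycline-inducible reporter. Induce separate macrophage wells at one and ten hours, using 300 ng/mL for two hours, with vehicle controls and viable counts. If living mutants respond only early, while wild type responds both times, choose another control.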